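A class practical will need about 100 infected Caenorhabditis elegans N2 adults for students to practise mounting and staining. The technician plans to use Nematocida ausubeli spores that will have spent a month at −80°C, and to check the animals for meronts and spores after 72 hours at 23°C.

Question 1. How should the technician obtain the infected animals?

Answer. Thaw the stock and infect as usual. After a month frozen, these spores still infect essentially every N2 animal.

Question 2. When would the same stock be misleading?

Answer. It can miss a barely susceptible host, such as Oscheius tipulae, even while the C. elegans control passes. Calling a species uninfected therefore needs fresh spores and the least susceptible known host as a control.

Question 3. Does that change this practical?

Answer. No. The class needs only infected animals of a permissive host, so use the frozen stock.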